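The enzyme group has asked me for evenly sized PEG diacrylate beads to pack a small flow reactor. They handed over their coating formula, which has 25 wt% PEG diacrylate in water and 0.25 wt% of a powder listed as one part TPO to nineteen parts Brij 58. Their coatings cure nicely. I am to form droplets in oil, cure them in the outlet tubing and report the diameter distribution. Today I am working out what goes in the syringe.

Droplet diameters scatter when low interfacial tension tips dripping into jetting, and this powder is mostly surfactant. Good coatings tell me nothing about that risk. I will therefore screen downward tenfold by photorheology and use the least powder that gels reliably, expecting something near 0.001 wt%. To get the cure, I will hold the precursor at 25 wt% and allow about 20 minutes of UV, or ten gel times if longer. Those figures come from a different monomer, so I will check sizes and FTIR conversion, extending exposure before raising the loading.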